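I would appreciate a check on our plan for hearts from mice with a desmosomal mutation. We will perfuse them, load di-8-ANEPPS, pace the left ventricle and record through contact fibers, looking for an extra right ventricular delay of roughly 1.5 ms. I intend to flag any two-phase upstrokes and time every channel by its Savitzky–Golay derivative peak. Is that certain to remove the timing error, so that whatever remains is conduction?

Each fiber collects light from a volume of tissue, and over the right ventricle the resulting signal often jumps and then climbs slowly. That climb raises the total amplitude and delays the halfway crossing. In your type of preparation, half-amplitude times at such sites average about 2 ms behind electrodes.

The derivative peak picks out the initial jump and roughly halves the error. Expect about 1 ms to remain, which is too close to your 1.5 ms effect to call the remainder conduction. Those sizes may differ if the mutation changes wall thickness, and they should never be subtracted as a correction.

Keep your plan, and sample at around 10 kHz so that the phases stay distinct. Calculate both timings at every site in mutants and controls. A gap confined to the flagged channels shows how much delay the half-amplitude criterion adds.

Then add unipolar electrograms at the same positions, timed at their steepest downstroke. Present both optical maps, and attribute the extra delay to conduction only if it also appears in the electrode times.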